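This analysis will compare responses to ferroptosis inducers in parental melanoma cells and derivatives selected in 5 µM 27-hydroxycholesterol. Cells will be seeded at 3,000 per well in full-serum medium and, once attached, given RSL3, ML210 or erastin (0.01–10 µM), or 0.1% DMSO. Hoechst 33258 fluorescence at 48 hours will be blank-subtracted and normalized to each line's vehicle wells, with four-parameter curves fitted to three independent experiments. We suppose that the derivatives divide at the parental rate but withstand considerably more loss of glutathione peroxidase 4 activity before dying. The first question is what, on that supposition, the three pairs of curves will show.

RSL3 and ML210 inhibit glutathione peroxidase 4 (GPX4) directly, ML210 after conversion within the cell. Cells that tolerate a greater loss of its activity will need more of either drug to die. Erastin acts upstream, blocking cystine import and depleting the glutathione that GPX4 uses, so the same tolerance should protect against it too.

One concern is that Hoechst reports DNA rather than viability. Dead cells left in the well could contribute signal, but they stop multiplying, while vehicle wells should complete roughly one to two doublings. Retained DNA would therefore raise the lower plateaus without reversing the order of the curves. Equal division rates also remove the usual bias in normalizing each line to its own vehicle.

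A second concern is toxicity unrelated to ferroptosis. RSL3 has other targets at micromolar concentrations, and cystine deprivation can slow growth without killing. These effects could narrow the gap at the highest doses, but are unlikely to erase it where parental cells first begin to die.

All three derivative curves should therefore lie to the right of their parental partners, with higher half-maximal concentrations and more signal remaining at intermediate doses. Each pair should start together near 100% and separate as the parental cells die. The shifts need not be equal, and their sizes cannot be derived from the supposition. If a derivative curve fails to reach 50% by 10 µM, as is most plausible for the less potent erastin, its IC50 should be reported as greater than 10 µM rather than extrapolated.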